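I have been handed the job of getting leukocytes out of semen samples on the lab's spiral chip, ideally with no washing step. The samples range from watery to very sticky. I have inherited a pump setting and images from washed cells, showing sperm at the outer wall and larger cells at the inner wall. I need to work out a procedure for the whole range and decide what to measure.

The usual approach would be to dilute heavily, run once, and check sperm recovery, but that could approve a failed separation. With sticky samples, the leukocyte-sized stream can move outward while the sperm stay put. I could recover my sperm along with four fifths or more of the large particles.

I will therefore begin by grading each liquefied sample by its dripping thread. Up to 2 cm is low and should separate immediately. From 2 to 4 cm is intermediate, beyond 4 cm is high, and I expect interference in both.

Next I will dilute about 50-fold. My practice runs will get fluorescent beads, 10 µm to mimic leukocytes and 6 µm to follow sperm. The inherited pump setting stays.

What matters most is putting the outer output back through while discarding the inner output. I will start with four passes. For viscous samples, I should regard the first one or two as preparing the fluid and expect real cleanup only afterward. Apparently some gel outlasts dilution and occupies the inner wall until passage breaks it up or removes it, although that remains a hypothesis.

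I need enough liquid to reach those later passes. Halving 50 mL four times leaves around 3 mL, with sperm roughly ten times as concentrated as in the diluted feed. I must measure our dead volume before considering parallel chips.

After each pass I will count beads and sperm and photograph the streams. My cumulative carryover is c1 × c2 × … × cn, using each pass's own retained bead fraction. I can stop when the large beads are back inside and purity is on target. If they never come back, I will dilute further or accept a prewash.

Support for all this comes from few samples and one geometry, so I will finish by testing real leukocytes. I also cannot claim any selection for live or motile sperm.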